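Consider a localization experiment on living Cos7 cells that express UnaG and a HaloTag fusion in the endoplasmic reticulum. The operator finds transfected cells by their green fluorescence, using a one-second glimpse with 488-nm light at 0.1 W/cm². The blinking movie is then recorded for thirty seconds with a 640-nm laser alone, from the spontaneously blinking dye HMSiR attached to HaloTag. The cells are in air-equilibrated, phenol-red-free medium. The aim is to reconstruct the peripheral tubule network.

**Matching the medium to the emitter**

The choice of medium depends on which molecule supplies the localizations and what light it receives. When UnaG is driven to blink by hundreds of watts per square centimeter at 488 nm, oxygen shortens its emission events about fivefold, and long exposures arrest intracellular motion. Such experiments call for glucose oxidase, catalase and bilirubin, even with living cells.

In the present example, UnaG serves only to identify cells. It receives a brief, weak exposure, and its bilirubin absorbs essentially nothing at 640 nm. All the coordinates come from HMSiR, which blinks by reversibly opening and closing a ring within the dye and works without a scavenger. The photon yield of UnaG has no bearing on the reconstruction, and there is no intense blue illumination to protect against. Ordinary oxygenated medium is therefore appropriate.

The standard procedure applies:

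1. Label the HaloTag fusion according to the dye's protocol, and wash out unbound dye.
2. Place the cells in warm, phenol-red-free medium at physiological pH. The fraction of fluorescent HMSiR depends on pH, so keep it stable.
3. Select a cell by its green signal, and then shutter the blue light.
4. Record at 640 nm with the lowest intensity that gives well-fitted spots. If spots overlap, reduce the labeling in the next dish.
5. Fit the spots, reject poor fits and correct for stage drift.
6. Build images from time windows short enough to limit blurring by tubule movement, and estimate precision from the photon counts and background.
7. Compare intracellular movement and cell shape with those in an unexposed field, since strong red light can also cause harm.

The resulting images can be interpreted in the normal way. The medium would need reconsidering if the operator later added a second localization channel using UnaG under intense 488-nm excitation.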